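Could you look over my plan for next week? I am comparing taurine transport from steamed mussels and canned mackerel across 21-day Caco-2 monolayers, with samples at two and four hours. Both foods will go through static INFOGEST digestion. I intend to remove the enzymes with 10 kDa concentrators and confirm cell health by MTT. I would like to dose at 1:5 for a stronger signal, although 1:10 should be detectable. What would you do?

Order 3 kDa concentrators and begin at 1:10. Even at that dilution, 10 kDa filtrates can sharply reduce transepithelial electrical resistance (TEER). MTT usually misses this, so you could mistake leakage for taurine absorption.

Include a water digest throughout. Working at 4°C, spin for 10 minutes at 4,500 × g, then ultrafilter for 60 minutes at 4,000 × g. Filter at 0.22 µm, keep at −80°C, and check taurine recovery. Dilute in serum-free, phenol red-free DMEM, revalidating in a simpler buffer if its amino acids interfere.

Pilot both foods at both times, since passing at four hours does not guarantee passing at two. Express each insert's after/before TEER ratio as a percentage of the medium-only ratio. Require 80% for both this and relative viability, and dilute anything that fails.

Tolerance of 1:5 depends on the food, and oily mackerel may fail even at 1:10. Experience across laboratories is mixed, so let your pilot decide the dose.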